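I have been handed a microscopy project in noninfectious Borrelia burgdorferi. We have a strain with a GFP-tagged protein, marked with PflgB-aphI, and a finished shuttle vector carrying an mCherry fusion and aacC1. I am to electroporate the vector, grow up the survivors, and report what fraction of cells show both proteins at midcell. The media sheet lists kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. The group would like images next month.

The natural first move is to combine the two listed doses and image whatever grows. But my fraction only makes sense if those cells carry the vector. PflgB-aphI can lift the gentamicin minimum inhibitory concentration (MIC) roughly fourfold, from about 20 to 80 µg/mL. At 40, untransformed green cells could keep dividing, and I would mistake their missing red signal for failed localization.

So I need at least 80 µg/mL gentamicin, with kanamycin unchanged. That figure has narrow support, so I will check our GFP parent before electroporating.

I will run duplicate twofold gentamicin dilutions at 10,000 cells/mL, alongside unmarked and aacC1 controls, at 34°C in 5% CO2. After at least four days, I will search five dark-field views per well, then wait several more days for color changes. The MIC is the lowest dose leaving red medium and nothing swimming.

If it is 80, I will try 160 as an unvalidated margin, provided the aacC1 control grows well above that. Imaging can wait until my no-DNA culture stays negative and PCR confirms the vector.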